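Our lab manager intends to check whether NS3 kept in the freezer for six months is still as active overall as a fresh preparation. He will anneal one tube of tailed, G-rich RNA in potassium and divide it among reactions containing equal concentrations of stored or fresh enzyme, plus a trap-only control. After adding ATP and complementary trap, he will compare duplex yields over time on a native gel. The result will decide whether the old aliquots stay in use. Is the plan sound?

Yes, duplex yield is adequate for this purpose. It causes trouble when someone treats it as proof that a particular fold has opened. With a short-loop model RNA in potassium, NS3 makes substantial duplex while the intermolecular quadruplex declines and the intramolecular band remains level. A claim about the intramolecular form therefore has to rest on the loss of its own band as a fraction of the lane.

He is making no such claim. His question concerns overall activity, and both enzyme samples will receive RNA from the same annealed tube. Whatever mixture of folds it contains, they face the same one, and duplex above the trap-only level reflects enzyme activity whichever form supplies it.

He should measure the duplex fraction in the same way in every lane, subtract the trap-only value for that time, and compare the stored and fresh time courses. Similar curves indicate that activity in this assay has been retained, while a reproducibly lower curve for the stored enzyme indicates a loss. The plan can go ahead as written.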